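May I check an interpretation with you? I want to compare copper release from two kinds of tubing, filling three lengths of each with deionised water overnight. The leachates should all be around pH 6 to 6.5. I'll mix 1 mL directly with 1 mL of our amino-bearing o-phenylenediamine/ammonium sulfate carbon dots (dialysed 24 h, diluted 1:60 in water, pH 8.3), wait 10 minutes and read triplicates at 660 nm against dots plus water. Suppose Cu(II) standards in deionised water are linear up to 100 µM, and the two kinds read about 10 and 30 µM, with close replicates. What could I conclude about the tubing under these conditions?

The signal presumably depends on copper interacting with the dots' amino groups, so my first thought is whether pH could shift the response without a buffer. That would need the samples to differ appreciably in acidity from each other or from the standards. Yours all sit around pH 6 to 6.5, in nearly unbuffered water much like your standards, and each gets an equal volume of the same dot solution. The mixtures should end up at similar pH, with far too little difference to create a threefold gap.

Both readings are also well inside the linear range, and close agreement across three lengths of each tubing means that one odd piece isn't driving the result.

So you can conclude that one kind releases about three times the copper concentration into deionised water overnight: 30 versus 10 µM, or roughly 1.9 versus 0.64 mg/L. If the bores match, that also means about three times the release per unit of inner surface.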